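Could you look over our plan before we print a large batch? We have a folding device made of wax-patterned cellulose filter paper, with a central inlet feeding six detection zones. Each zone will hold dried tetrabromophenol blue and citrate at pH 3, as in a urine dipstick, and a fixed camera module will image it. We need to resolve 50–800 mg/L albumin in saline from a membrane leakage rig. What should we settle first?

Settle the pH first, and centre your trials on 4. Your channels deliver the liquid differently, but detection still happens in dye and buffer dried on cellulose. There, the dipstick's pH 3 can give a handsome yellow blank with only a third to a half of the available slope.

Deposit 100 mM citrate, let it dry, then add 5–10 mM dye and dry again. Make devices at pH 3, 4 and 5, and run triplicate standards through the inlet on the same afternoon. Record red intensity at 15 minutes. Rank the versions by steepness, linear span and detection limit (3.3 times the intercept's standard deviation over the absolute slope). Don't discard one just because its blank looks green.

Next, try 10, 100 and 250 mM citrate. Saline needs little buffering and excess can blunt the signal, but the weakest version may curve before 800 mg/L. Revisit pH if you change strength greatly.

These starting values rest on limited work with simple spots, so verify your final device with spiked rig fluid.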